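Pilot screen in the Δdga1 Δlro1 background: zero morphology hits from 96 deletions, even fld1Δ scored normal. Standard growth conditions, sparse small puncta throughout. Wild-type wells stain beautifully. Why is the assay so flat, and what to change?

Most likely the background leaves you almost nothing to score. Without Dga1 and Lro1, cells make very little triacylglycerol, and the remaining steryl esters form only a few tiny droplets at 30°C. Clustering and size defects need more lipid to show. Your wild-type wells clear the stain, but with fld1Δ scoring normal, the 96 negatives tell you little.

Before rescreening, optimise on just the parent and its fld1Δ derivative, with the equivalent wild-type pair alongside. I'd try these changes:

- Grow at 37°C, which is my best bet and needs no new strains. Warmth raises steryl esters and droplet number, and fld1Δ then shows a clear mix of tiny and giant droplets. Inoculate inositol-free synthetic medium with 2% glucose at OD600 0.1 and shake for 24 hours, with a 30°C set alongside. Esters accumulate in stationary phase, so allow longer only if cultures haven't plateaued. Avoid extra inositol, which suppresses giant droplets in seipin mutants.
- Overexpress ARE1 or ARE2 as a route without heat. Pregrow in 2% raffinose, then induce a GAL construct with 2% galactose for 16 to 24 hours. A strong constitutive promoter is easier across a library and avoids false hits from poor galactose growth.
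- If esters remain low, add truncated HMG1 to increase sterol supply.

Check growth and viability, since some deletions are heat sensitive or need inositol. Heat also alters membrane lipids and may not expose other genes as well as it does seipin, so confirm hits by the overexpression route.

I wouldn't reach for oleate, because these cells buffer excess fatty acid poorly and you risk screening for toxicity. Feeding ergosterol won't help much either, as aerobic yeast take up very little.

Check your detection too. Take z-stacks with a 1.4 NA objective, set the exposure on the double mutant, and score droplet number, intensity and clustering per cell. Compare size distributions, as tiny and giant droplets can cancel in a mean. Rerun the pilot only when you can distinguish fld1Δ from its parent blind, then put several wells of each on every plate.

If fld1Δ still looks normal, TLC will show whether the esters actually rose, and PCR will confirm the deletion, which is worth doing early if the strains came from a mass cross. If the droplets remain too sparse, screen in the wild-type background and examine the hits in the double mutant at higher resolution, accepting that you may miss ester-specific factors.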